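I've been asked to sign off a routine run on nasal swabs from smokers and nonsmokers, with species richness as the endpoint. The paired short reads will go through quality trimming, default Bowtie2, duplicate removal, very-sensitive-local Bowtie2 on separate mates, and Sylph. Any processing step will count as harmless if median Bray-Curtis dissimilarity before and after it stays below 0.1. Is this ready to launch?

What bothers me is that the quality check and the endpoint weigh things differently. One is governed by the abundant members, while the other gives every member an equal vote. Wherever that is so, a step can erase most of the rare members and still pass, since together they make up so little of the total.

Bray-Curtis will mostly tell me that the dominant nasal bacteria are still there. Meanwhile the second host filter could remove the very species in which smokers differ, and I'd report no difference with a passed check to back me up. Those species might be real ones losing reads to short human matches, or false ones propped up by leftover human sequence. Nobody has settled the proportions.

It isn't ready, then. In nasal data, a very-sensitive-local, unpaired pass can remove about two-thirds of Sylph's species after default cleaning, while staying inside our Bray-Curtis limit. I have to treat stringency as one of the main things determining the endpoint.

I'll store the inputs under controlled access and branch the run into default end-to-end and sensitive unpaired filtering, both against T2T-CHM13 and both keeping only whole pairs. The check becomes each swab's fractional loss of species. To find which ones are consistently depleted, I'll model filter as a fixed effect and sample as a random effect. I'll sign once the plan requires the smoking comparison to be reported from both branches.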